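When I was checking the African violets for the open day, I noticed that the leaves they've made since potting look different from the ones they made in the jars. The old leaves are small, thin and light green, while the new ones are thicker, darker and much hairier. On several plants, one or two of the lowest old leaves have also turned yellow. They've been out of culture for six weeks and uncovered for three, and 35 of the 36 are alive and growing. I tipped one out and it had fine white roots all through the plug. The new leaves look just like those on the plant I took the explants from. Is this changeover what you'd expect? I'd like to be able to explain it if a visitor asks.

Yes, that's exactly what you'd expect, and 35 out of 36 growing, with white roots through the plug you checked, is a very good result.

Leaves made in a jar develop in dim light and nearly saturated air, with sugar supplied by the medium. They tend to be thin and pale, with little protective wax and poor control of water loss. Once formed, they can only adjust so far, so the plant adapts mainly by growing new ones suited to drier air and to feeding itself. That's why the new leaves look like the parent's. The lowest old ones yellow as the plant withdraws their nutrients for new growth.

For a visitor, you could say, "The small, pale leaves grew in a jar, where the plant was fed and sheltered. The dark, furry ones grew after it came out and had to make all its own food."

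Carry on with bright, indirect light and tepid water when the surface begins to dry, and pinch off the yellow leaves before the day so they don't go soft against the compost. Leave the healthy old ones on, since they show the change nicely. If you have a spare jar still in culture, stand it beside a potted plant and the parent so people can see all three stages.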